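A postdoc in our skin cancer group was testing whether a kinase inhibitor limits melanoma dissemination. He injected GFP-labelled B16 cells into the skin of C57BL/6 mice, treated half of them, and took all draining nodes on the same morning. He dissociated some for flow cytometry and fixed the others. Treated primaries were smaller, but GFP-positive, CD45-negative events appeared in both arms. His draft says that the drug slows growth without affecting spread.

The flow gate cannot support that claim, because a cell can carry reporter without making it. Follicular dendritic cells (FDCs) retain tumour-derived protein in B-cell follicles, apparently as immune complexes, even without metastasis. Being CD45-negative stroma, they can pass his gate, and a similar background in both arms would shrink any apparent drug effect. The evidence concerns tdTomato in one mammary model. GFP is also foreign to these mice, but he must check whether it behaves likewise.

I recommend the following procedure.

1. Take nodes when primaries reach the same size, noting tumour weight and days since implantation. Otherwise, slower growth is confounded with reduced spread.
2. Fix and cryosection the nodes, examining three or more well-separated levels. Sample the entire node if tiny deposits matter, since the best spacing is unknown.
3. Image native GFP with DAPI, CD21/35 for FDCs and IgD for follicle outlines. Label adjacent sections for CD169 and LYVE-1 to show sinus macrophages and lymphatics.
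4. Remove from the score all reticular GFP that follows CD21/35-bright networks. This is the essential correction. Remove puncta inside macrophages as well.
5. With treatment concealed, count intact, nucleated cells whose cytoplasm is filled with GFP and which lack these markers. Look especially in the subcapsular sinus, and settle candidates near follicles with confocal z-stacks. Avoid podoplanin as an exclusion marker, because metastatic cells can switch it on.
6. Call each mouse positive or negative against a prespecified cutoff. Calculate percentage burden as 100 × summed confirmed tumour area / summed node area.

He should then measure FDC-associated GFP separately to see how far it would have inflated the scores, and revisit positive nodes with exclusively follicular signal. Mice bearing a poorly metastatic GFP line will show what transferred protein looks like, which tumour-free mice cannot do. Swollen nodes and germinal centres do not establish spread.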